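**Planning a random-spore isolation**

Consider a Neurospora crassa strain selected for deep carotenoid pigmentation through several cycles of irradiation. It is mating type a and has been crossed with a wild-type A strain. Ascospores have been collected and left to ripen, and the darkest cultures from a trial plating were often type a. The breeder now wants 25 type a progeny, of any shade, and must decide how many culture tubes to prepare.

Doubling the target assumes that both mating types survive equally well. Irradiation can leave translocations and harmful mutations, which kill some meiotic products and may make linked alleles scarce. Even perfectly random picking then returns an unequal ratio. One half remains a reasonable default for wild parents with matching karyotypes, but here any skew, and its direction, must be measured.

The darkest cultures cannot provide that measurement. They are a selected group, in which a scarce type may be overrepresented. Instead, type 50–100 progeny from the same parents, regardless of colour or vigour, against both testers. Call the type a fraction p.

To obtain k wanted strains takes k/p isolates on average. For about 95% assurance, choose the smallest n for which

np − 1.645√(np(1−p)) ≥ k − 0.5.

If p were 0.30, obtaining 25 would take about 83 isolates on average and 108 for assurance, whereas 50 would yield about 15. A cautious breeder repeats this at the lower confidence limit of p, then divides by the establishment rate to count tubes. If no pilot is possible, budget pessimistically and store spare spores.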